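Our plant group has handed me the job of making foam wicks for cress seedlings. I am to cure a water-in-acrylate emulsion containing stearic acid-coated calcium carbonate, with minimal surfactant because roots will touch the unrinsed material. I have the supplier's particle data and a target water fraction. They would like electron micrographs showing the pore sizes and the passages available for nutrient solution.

Particle-coated droplets usually leave sealed cavities, which cannot wick. A little surfactant may open them, but introducing it first can spoil emulsification, and introducing it last may open nothing. So my surfactant, cut with an equal mass of acrylate, goes in between the second and third of three water additions. Each addition gets shaken in, since a centrifugal mixer might not form this emulsion.

Reports differ, and my mineral may behave differently too. I will try all three timings at a fixed dose and check the micrographs for connecting holes.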